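A viral exclusion assay is meant to reveal whether one infection blocks another. In mosquito cells missing their RNA interference defence, however, an ordinarily benign first virus can wreck the culture. The second virus yields little, probably because the cells are failing. More generally, equal treatment can cause unequal injury, which then looks like a difference in regulation.

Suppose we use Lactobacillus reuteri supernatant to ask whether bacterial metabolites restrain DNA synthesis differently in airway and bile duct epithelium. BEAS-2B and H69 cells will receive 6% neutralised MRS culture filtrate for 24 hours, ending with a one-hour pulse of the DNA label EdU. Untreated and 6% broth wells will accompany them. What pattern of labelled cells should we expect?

A single exposure is being imposed on two cell types, and whichever tolerates it less will tend to look more strongly inhibited.

| Role | Mosquito cultures | Epithelial cultures |
|---|---|---|
| Source of injury | First virus | MRS broth |
| Vulnerable cells | Defence-deficient line | BEAS-2B |
| Falling readout | Second virus yield | Labelled cell count |
| Tempting conclusion | Strong exclusion | Airway-specific arrest |

BEAS-2B will probably show far fewer labelled cells in both filtrate and broth, with H69 less affected. That would establish nothing about bacterial metabolites.

The fact to learn is that unused MRS can halve the MTT viability signal of BEAS-2B at roughly 3% in a day, about one-tenth of the concentration for H69. Doses are therefore not interchangeable, and a matched control cannot recover an effect swamped by broth. Titrate pH-matched MRS by halves from 4% to 0.0625%, and compare EdU labelling only where both lines keep at least 90% of their untreated viability.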